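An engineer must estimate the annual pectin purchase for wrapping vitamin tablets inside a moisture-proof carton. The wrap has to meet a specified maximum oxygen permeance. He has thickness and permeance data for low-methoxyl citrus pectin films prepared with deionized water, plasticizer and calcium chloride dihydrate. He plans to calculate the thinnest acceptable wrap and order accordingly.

Measured permeance equals permeability divided by thickness, so required thickness equals permeability divided by allowed permeance. The order therefore scales with permeability, which depends partly on calcium's counter-ion. Chloride acidifies the mixture to pectin's pKa, around 3.5, making charged and uncharged carboxyls equally common. Acetate gives about pH 4.4, shifting that ratio to 10^0.9, or eight to one, and probably tightening the calcium network. Equal calcium means 176/147 = 1.20 g calcium acetate monohydrate per gram of dihydrate. Laboratories disagree about the improvement, so determine both permeabilities from replicates at carton humidity before ordering.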